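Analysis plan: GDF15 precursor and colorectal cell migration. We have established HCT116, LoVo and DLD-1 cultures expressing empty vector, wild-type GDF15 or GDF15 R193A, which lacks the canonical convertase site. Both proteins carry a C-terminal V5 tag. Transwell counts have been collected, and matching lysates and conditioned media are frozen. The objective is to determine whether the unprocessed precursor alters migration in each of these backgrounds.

Each line must pass a processing check before its migration counts are interpreted. Grouping all R193A cultures as precursor-only would be unsafe, because hosts differ in their proteases. This mutant yields mature-sized protein in Caco-2, although how widely such escape occurs is unknown.

We will probe reducing blots of medium for V5, adding SW480 transfectants as a reference in which the mutation works. Lysates will not count, since even wild type appears there as precursor.

The processed fraction will be the 12–15 kDa signal divided by the summed 12–15 and 35–40 kDa signals. Mutant will be compared with wild type within each line, noting that matrix retention of precursor can inflate the fraction.

Only lines with negligible mature protein will support a precursor-specific conclusion. All others will be reported as mixed exposures.

We will also search the full precursor for arginine pairs separated by two residues. Where cleavage persists, we will test convertase and metalloproteinase inhibitors separately and examine candidates, including the untested motif at 209–212, using double mutants checked for secretion.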